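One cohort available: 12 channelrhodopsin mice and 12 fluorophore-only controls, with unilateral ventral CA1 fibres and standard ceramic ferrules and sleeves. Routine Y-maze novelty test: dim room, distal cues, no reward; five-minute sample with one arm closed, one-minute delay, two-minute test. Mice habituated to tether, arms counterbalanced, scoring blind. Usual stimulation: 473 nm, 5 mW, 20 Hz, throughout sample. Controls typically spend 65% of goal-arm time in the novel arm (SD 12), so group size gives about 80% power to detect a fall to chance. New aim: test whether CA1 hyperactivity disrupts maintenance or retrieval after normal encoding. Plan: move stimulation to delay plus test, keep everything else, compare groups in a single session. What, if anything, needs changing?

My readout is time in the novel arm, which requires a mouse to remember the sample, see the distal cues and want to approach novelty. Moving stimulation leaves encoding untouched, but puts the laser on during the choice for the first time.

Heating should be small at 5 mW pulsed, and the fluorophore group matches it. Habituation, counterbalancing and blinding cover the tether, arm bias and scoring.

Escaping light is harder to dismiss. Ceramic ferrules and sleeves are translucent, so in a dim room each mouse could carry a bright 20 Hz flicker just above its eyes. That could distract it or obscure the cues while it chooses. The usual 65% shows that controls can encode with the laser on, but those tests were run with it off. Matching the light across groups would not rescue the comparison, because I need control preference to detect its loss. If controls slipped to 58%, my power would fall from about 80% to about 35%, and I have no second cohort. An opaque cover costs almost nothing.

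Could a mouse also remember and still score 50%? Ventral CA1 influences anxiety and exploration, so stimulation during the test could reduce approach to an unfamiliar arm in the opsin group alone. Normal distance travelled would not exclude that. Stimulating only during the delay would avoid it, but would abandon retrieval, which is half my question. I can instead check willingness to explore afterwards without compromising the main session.

That only becomes useful if I get a deficit, though, and I still have not established that controls will prefer the novel arm on this schedule. Inspecting a cover tells me about escaping light, while my power depends on behaviour.

No amount of thinking would give me their new mean. It has been observed experimentally that illumination during the delay and test can erase the preference in mice with no opsin at all. That knowledge has a narrow base, and nobody should assume shielding fixes it while distraction remains an unproven explanation. I should plan for controls at 50 to 55% until I see otherwise, which would leave twelve per group badly underpowered.

I will fit opaque covers and rehearse delay-plus-test illumination in my fluorophore mice, in another maze with fresh cues, while the opsin mice get the same session unlit. If control preference is clearly above chance and close to its usual level, I will run the main comparison a few weeks later, again testing controls against 50% before interpreting any group difference. Otherwise I will keep the cohort for a task that controls can perform with the laser on.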